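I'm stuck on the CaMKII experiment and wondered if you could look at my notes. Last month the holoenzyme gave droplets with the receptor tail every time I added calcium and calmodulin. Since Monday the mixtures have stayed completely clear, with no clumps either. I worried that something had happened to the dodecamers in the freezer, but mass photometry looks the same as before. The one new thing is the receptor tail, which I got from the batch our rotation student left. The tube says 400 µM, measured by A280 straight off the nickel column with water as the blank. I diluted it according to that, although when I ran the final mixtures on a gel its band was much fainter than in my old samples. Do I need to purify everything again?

Probably not. My best bet is that you're adding much less tail than you think. Imidazole from the nickel elution can absorb at 280 nm, as can contaminating nucleic acid, so a water blank inflates the reading, especially for a tail with few aromatic residues. The faint band fits, and the mass photometry suggests your CaMKII is fine.

1. Run a dilution series of the new tail beside a known amount of the old one. This gives you the relative concentration and shows whether it is intact.
2. If it is full length, desalt or dialyse it into assay buffer, which also removes salt and imidazole that could suppress droplets. Spin it and remeasure against that buffer, checking the extinction coefficient. An A260/A280 well above 0.6 suggests nucleic acid.
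3. Concentrate it if necessary, then try half, one and two times your usual concentration, using the corrected value. Include old tail as a positive control if any remains.

If the gel shows smaller fragments, proteolysis has cost you intact tail. Clean it up by ion exchange or gel filtration, or remake just the tail with protease inhibitors.

Should matched amounts of intact tail still give nothing, confirm that the student used the same construct, since losing an oligomerising tag can abolish droplets. Then try fresh calmodulin and check that calcium exceeds any chelator.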